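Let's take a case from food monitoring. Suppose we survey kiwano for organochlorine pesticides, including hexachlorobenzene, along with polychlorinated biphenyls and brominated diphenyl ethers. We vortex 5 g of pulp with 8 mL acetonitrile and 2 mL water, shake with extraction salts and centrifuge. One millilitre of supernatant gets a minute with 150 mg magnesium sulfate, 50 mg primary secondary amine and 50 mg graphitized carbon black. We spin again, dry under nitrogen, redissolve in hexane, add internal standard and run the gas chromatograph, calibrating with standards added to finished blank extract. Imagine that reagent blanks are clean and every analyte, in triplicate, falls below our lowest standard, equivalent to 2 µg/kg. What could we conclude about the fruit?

A residue at 2 µg/kg amounts to 10 ng in the 5 g sample. These hydrophobic compounds should pass efficiently from watery pulp into the salted-out acetonitrile, giving roughly 1.25 ng in the millilitre taken for cleanup.

That nanogram then meets 50 mg of graphitized carbon. The carbon removes pigments by binding flat molecules to its sheets, and it binds planar contaminants in the same way. Hexachlorobenzene is especially vulnerable, as are non-ortho and, to a lesser degree, mono-ortho PCBs. Some brominated diphenyl ethers may also be retained. This is a heavy carbon dose, with little pigment to compete for it and no toluene to displace the analytes. Losing most of the hexachlorobenzene into the discarded pellet is plausible, whereas nonplanar compounds such as the hexachlorocyclohexanes should fare much better.

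Drying under nitrogen offers a second exit, since hexachlorobenzene and the lightest PCBs are appreciably volatile. This loss is probably smaller, but it grows if the tube is left dry under the gas.

Neither loss appears in the controls. The internal standard and calibration standards enter afterwards, and clean reagent blanks only exclude contamination. At an illustrative 20% recovery, fruit containing 8 µg/kg would read 1.6 µg/kg in all three replicates and fall below the lowest standard.

The result therefore shows only that the final extracts were below the calibration range. It does not establish that the fruit contains less than 2 µg/kg of every analyte, particularly hexachlorobenzene and planar PCBs, although low levels are more credible for the nonplanar pesticides. Pulp should be spiked at 2 µg/kg before extraction to establish each compound's recovery and reporting limit. The samples should then be rerun with the carbon omitted, or with a validated toluene addition, using surrogates added at the start and avoiding evaporation to dryness.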